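Does a label only report? Fluorescent beacons bind an engineered RNA so that its copies can be counted in living cells. At higher doses, in some lines, they increase both the RNA and its protein, probably by protecting the transcript from decay.

A fluorescent histone helps to show where a cell stands in its division cycle. Stably expressed in human U2OS cells, it can slow their proliferation, possibly by disturbing chromatin. One label pushes its reading up and the other down, but both act on their subject.

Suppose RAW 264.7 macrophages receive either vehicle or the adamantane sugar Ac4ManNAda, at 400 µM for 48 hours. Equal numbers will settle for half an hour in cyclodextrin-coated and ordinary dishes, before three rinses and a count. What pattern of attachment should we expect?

| Label | Intended job | Also affects |
|---|---|---|
| Beacon | Counting RNA | RNA abundance |
| Histone | Following division | Proliferation |
| Adamantane sugar | Attaching cells | General adhesiveness |

The pattern warns against expecting a difference only on cyclodextrin. In this line, labelled cells stick better to ordinary dishes too, so their advantage on the coating can overstate recognition.

Labelling itself activates them, raising CD11b and lifting CD86 and F-actin to near lipopolysaccharide levels, without inducing nitric oxide. The histone can be deleted, but adamantane, the probable cause here, is needed for binding, so its effect must be measured. Include amantadine (up to 800 µM) as a tag-only control and ManNAc (fivefold higher) as a sugar-only control. Estimate recognition from coated minus ordinary dishes within one labelled batch.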